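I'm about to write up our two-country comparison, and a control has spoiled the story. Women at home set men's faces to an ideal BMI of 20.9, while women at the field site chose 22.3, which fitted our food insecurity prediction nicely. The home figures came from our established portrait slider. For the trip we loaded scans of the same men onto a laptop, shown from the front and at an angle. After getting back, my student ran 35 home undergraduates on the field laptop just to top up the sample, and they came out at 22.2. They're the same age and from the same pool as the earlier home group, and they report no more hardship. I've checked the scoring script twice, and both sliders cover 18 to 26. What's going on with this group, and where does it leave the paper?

Your new group is probably fine, and has exposed a method effect. Men's faces can be set roughly 1.4 BMI units heavier in two-view scans than in frontal portraits, enough to explain your whole gap. On the same laptop the countries differ by just 0.1, so the original gap can't support food insecurity.

- The offset may vary between setups, so run about 40 home women on both formats, counterbalanced, on one monitor.
- If that gap vanishes, suspect the laptop. Check for stretching by displaying a circle, and compare slider starting positions.
- Indifferent responding also averages 22, your midpoint, so inspect trial-level distributions in both laptop groups.

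Don't pool the home groups. Make the laptop comparison primary, with its confidence interval, since 35 women may not exclude a modest difference, and report the portrait result too. If the follow-up holds, you have a useful paper showing how presentation format can mimic a cultural difference.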